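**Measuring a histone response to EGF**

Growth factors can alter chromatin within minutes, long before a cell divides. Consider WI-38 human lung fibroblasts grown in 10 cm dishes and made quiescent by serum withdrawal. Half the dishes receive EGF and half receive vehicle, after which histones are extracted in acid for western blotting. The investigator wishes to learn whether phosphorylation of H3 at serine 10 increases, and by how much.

An antibody recognizes a phosphate together with its surroundings. For many H3S10ph antibodies, dimethylation of the adjoining lysine 9 abolishes recognition. In resting fibroblasts, the doubly modified form, H3K9me2S10ph, is a few times more plentiful than S10ph alone and accounts for the detectable EGF response. A conventional blot can thus stay level while phosphorylation climbs, even though its positive and phosphatase controls work. The remedy is to probe the combined epitope directly, keeping the conventional antibody beside it.

First, establish specificity. Apply 0.5 and 1 µg of each H3 peptide to nitrocellulose: unmodified, K9me2, S10ph, K9me2S10ph and, where obtainable, phosphorylated K9me3 and acetylated variants. Probe with each antibody. The dual-mark antibody should reveal only the K9me2S10ph spots.

Second, prepare the cells. Starve them for roughly 24 hours and harvest 30 minutes after adding 750 pM EGF, near the peak. Other systems require a time course. Cell cycle profiles must agree between groups because mitosis produces abundant dual mark. Let pilot variability determine the number of dishes.

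Third, prepare BSA-blocked blots for H3K9me2S10ph, H3S10ph and total H3, working within a separately determined linear range for each. For each mark, calculate:

Fold change = (signal/total H3) ÷ mean vehicle (signal/total H3)

Actin can serve as the denominator for whole-cell lysates. Never add or compare intensities across antibodies. Nor should a fall in H3K9me2 be expected, as its pool is hundreds of times larger.

Finally, test the pathway. The increase should disappear after MSK2 knockdown or a two-hour pretreatment with 5 µM SB747651A, but survive MSK1 knockdown. Mass spectrometry can resolve ambiguous blots by quantifying each combination of modifications.

Support for this pattern is limited, and laboratories have reached differing results. Readers should examine both forms in their own cells before declaring phosphorylation unchanged, remembering that bulk extracts can conceal events at single promoters.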